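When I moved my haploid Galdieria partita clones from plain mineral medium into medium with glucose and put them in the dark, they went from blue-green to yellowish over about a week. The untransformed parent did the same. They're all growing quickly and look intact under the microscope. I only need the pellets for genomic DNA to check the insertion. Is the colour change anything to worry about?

No, that's normal for Galdieria. When it grows on glucose in the dark, it scales down its photosynthetic machinery and loses much of its chlorophyll and blue phycocyanin, so the yellow carotenoids show through. Your untransformed parent did the same, and the cells are intact and growing quickly, so there's no reason to blame the insertion or suspect that the cultures are sick.

The colour makes no difference to the insertion check, so go ahead and harvest. A millilitre or two of dense culture is plenty for PCR. Spin at around 3,000 g for five minutes and remove the medium thoroughly, because carried-over acid can damage DNA and overwhelm the lysis buffer. If you rinse, do it quickly with a neutral, roughly isotonic buffer, since the wall-less haploids are fragile. They lyse readily in a standard detergent and proteinase K prep without bead beating, and pellets can wait at minus 20 °C.

Take a pellet of the parent too, as your wild-type control. A primer pair outside the homology arms should give the shifted band in a correct clone, with no parental band.

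If you want the cultures green again, return them to mineral medium in modest light, and they should recover their colour over a week or two.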